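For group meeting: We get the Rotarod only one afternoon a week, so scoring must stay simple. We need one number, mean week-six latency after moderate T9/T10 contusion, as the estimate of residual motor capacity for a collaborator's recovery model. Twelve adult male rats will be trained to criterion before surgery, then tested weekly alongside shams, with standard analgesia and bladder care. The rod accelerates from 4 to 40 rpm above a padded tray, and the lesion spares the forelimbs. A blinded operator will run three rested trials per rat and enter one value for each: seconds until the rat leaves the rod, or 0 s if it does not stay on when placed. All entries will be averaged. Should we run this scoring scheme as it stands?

I need this mean to reflect what the rats can do. Pretraining covers initial learning, rest limits fatigue, and blinding limits operator bias. By week six, acute surgical pain should have subsided. Spared forelimbs allow compensation, but that is reasonably part of residual capacity. Passive clinging could inflate times, although a heavy adult rat is unlikely to hang on through many turns.

What else ends a trial? A rat can fall, but it can also jump or refuse to stay on. By week six, each will have had about eighteen postoperative trials in which to learn that leaving means a soft landing and a rest. Training to criterion before surgery doesn't establish willingness afterward. A zero could therefore mean either that the rat cannot balance or that it won't try, and a short latency is similarly ambiguous.

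Would that move the mean much? I have 36 entries. If true capacity were 80 seconds, six refusals would pull the mean to about 67, a loss of 17%. Just two uncooperative rats could do that. I don't know the actual frequency, but the error only runs downward, so averaging won't cancel it. Shams can't correct it either, because injury may change willingness, and the model takes an absolute value.

Could I simply drop the zeros? After a moderate contusion, some may be real failures, and removing them would overstate recovery. The distinction has to be made while someone is watching, since it cannot be recovered from the number. That takes only a few seconds per trial.

I would change the scoring before starting. The operator should mark each entry as a motor failure or a voluntary exit, using criteria fixed beforehand, and repeat voluntary exits once after rest. I would keep true inability as zero, average the valid trials within each rat and then across rats, and report the mean with the number of trials and rats excluded.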